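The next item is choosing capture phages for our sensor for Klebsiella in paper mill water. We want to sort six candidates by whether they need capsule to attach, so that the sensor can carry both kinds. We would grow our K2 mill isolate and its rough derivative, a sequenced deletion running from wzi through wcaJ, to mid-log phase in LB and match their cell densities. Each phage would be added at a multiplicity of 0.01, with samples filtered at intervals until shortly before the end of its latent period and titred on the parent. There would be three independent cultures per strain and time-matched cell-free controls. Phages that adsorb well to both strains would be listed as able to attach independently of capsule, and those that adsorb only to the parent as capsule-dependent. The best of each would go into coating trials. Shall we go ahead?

Our sorting depends on the derivative having lost capsule while keeping its other receptors. The word "rough" gives us pause, because losing O antigen too would make a phage that binds lipopolysaccharide look capsule-dependent. But the sequenced deletion lies within the capsule locus, sparing galF on one side and gnd, ugd and the O-antigen cluster on the other. It also removes the initiating transferase, WcaJ, so we should not accumulate stalled intermediates that tie up lipid carrier and disturb the envelope. Indirect surface changes remain possible, but seem unlikely to reverse a classification.

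Could stripping the capsule expose a receptor that is hidden on real mill cells? It could, but we require good adsorption to the parent as well, so a phage that binds only bare cells would not qualify. One that uses capsule when present but can manage without it would qualify, and that is all our label claims.

We might also mistake failed infection for failed attachment, except that we are counting free phage and titring on the parent, so nothing has to plaque on the mutant. Stopping within the latent period keeps progeny from masking adsorption, and a multiplicity of 0.01 makes receptor saturation implausible. Decay and losses on the filter will show in the cell-free controls. Capsule can skew density matching somewhat, but that should shift rates modestly, hardly enough to turn strong binding into none. Whether the phages still capture cells once immobilised and in mill water is a question for the sensor trials themselves.

So yes, we go ahead as planned and take the best of each class into coating.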